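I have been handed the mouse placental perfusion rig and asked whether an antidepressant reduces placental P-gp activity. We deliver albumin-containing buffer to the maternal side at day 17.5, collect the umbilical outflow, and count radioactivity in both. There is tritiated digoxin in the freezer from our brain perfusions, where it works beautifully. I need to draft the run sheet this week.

My first question is whether the tracer has to cross the membrane that carries the pump. Here P-gp sits between two syncytial layers whose cytoplasms are linked by gap junctions. Digoxin is slim and crosses membranes slowly, so it probably takes the junctions. Perfusion leaves that anatomy intact, and I could see almost no response despite real inhibition. Our brain experience cannot reassure me.

I will order labelled paclitaxel, which is lipophilic and, at about 1.6 nm in its narrowest projection, exceeds the roughly 1.4 nm pore. I will run vehicle, antidepressant and a known P-gp inhibitor, sampling until the outflow levels off.

Paclitaxel binds albumin, so I also need equilibrium dialysis of both perfusates under each condition. My endpoint will be the fetal-to-maternal concentration ratio times the fetal unbound fraction over the maternal one.

The junctional route is an inference, and effect sizes from intact animals may not carry over to a rig that measures transfer rate. I will confirm that the known inhibitor clearly raises transfer before believing any negative result.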